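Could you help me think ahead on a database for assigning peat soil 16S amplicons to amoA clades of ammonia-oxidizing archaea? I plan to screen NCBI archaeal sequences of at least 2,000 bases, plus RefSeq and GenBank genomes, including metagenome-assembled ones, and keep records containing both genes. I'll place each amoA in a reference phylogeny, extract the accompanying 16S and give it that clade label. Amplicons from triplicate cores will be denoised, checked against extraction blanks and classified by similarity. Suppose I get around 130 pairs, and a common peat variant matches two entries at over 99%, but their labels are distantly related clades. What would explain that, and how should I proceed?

Follow the 16S gene on its way into your database. In the living archaeon, it shares a chromosome with amoA. At extraction that chromosome breaks, and the fragments mix with those of every neighbour. During assembly, the conserved 16S resembles its relatives' copies, so it often collapses with them or ends up on a short contig. Binning then places it by composition and coverage, both unreliable for ribosomal genes. By the time you retrieve it, it may sit beside another organism's amoA. Completeness and contamination scores rely mainly on protein-coding markers and can miss this, while your blanks and cores never test the references. With about 130 pairs, one bad entry is quite plausible and could mislabel every read of a common variant.

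Could the two organisms really share that sequence? A short amplicon can be nearly identical between neighbouring clades, but distant ammonia oxidizer lineages generally differ by several percent or more. Poor resolution is therefore less likely, and you can recognize it if the full-length genes diverge outside your amplicon. Transfer of amoA between distant lineages could also do it, but the two genes largely track each other in these archaea, so I would want an isolate or continuous long-read evidence before believing that.

The likeliest explanation is a false pairing in one entry, probably a misbinned 16S in a metagenome-assembled genome. Build separate full-length 16S and amoA trees for all pairs, anchored on isolates and closed genomes. For each conflict, check whether ribosomal proteins agree with amoA, and inspect the 16S contig's length, coverage, flanking genes and possible chimerism. If 16S alone disagrees, remove that pair and reclassify. Don't let the marginally better match decide. If both entries survive, assign the variant only to their shared higher rank, and use amoA sequencing from the peat to see which clade is present.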